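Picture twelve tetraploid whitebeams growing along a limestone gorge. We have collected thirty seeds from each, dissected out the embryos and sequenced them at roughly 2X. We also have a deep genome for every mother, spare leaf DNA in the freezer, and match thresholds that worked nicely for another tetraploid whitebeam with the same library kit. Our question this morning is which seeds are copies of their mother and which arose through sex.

First, find out how well each mother matches herself. Make one to three libraries from her leaf DNA, treat them just like embryos, and score them against her deep genotype.

Why bother, when we already have thresholds? Because background error can depend on genotype, even with identical ploidy, depth and chemistry. A tree may fall ten points or more below her relatives at homozygous sites. Apply their threshold, and her clones all seem to have fathers. Downsampling her deep reads won't substitute, since it misses variation between libraries.

Plot those replicate scores by mother. Pool the trees that agree, and model any low group separately. Set fifth-percentile cutoffs for homozygous and heterozygous matches, checking whether coverage shifts them. Include known clones, since real embryos can score slightly below leaf replicates.

Now read your seeds. Passing both cutoffs suggests a clone, failing only the heterozygous one suggests selfing, and failing the homozygous one suggests foreign alleles.

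We don't know why some genotypes behave this way, or how many do, so check unusual families by flow cytometry of their seeds.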